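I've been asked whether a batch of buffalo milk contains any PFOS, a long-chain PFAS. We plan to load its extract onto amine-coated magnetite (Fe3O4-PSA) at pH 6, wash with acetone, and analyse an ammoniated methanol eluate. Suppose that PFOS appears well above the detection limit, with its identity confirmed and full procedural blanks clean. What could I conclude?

I'd be judging the milk from whatever outlasts a wash, and target that escapes during cleanup makes a sample look poorer than it is. That may well happen here. Acetone alone elutes long-chain PFAS from these particles, so the basic eluate probably holds just a residue. A negative result would tell me little, and the raw signal could understate the amount.

To spoil my answer, though, the loss would have to turn a yes into a no, and I'm supposing a confirmed yes. Washing PFOS away can't create a peak, and the blanks cover contamination from the procedure.

On that result, I'd report that the batch contains PFOS, with no further extraction needed.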